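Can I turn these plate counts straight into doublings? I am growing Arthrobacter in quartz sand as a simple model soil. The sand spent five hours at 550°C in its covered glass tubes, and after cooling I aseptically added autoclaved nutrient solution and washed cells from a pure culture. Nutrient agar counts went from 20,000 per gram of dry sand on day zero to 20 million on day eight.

Yes, take log2 of the final count divided by the day-zero count. Your thousandfold rise gives log2(1,000), or about ten net doublings.

Total counts can mislead when the material retains living residents, as dried soil sometimes does after heavy irradiation. Those organisms regrow on wetting and get mistaken for the added strain. Your sand, however, spent hours at 550°C in its final tubes, which destroys cells and spores alike, and the solution was autoclaved. No residents remain to regrow, so report the increase as growth of your Arthrobacter.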